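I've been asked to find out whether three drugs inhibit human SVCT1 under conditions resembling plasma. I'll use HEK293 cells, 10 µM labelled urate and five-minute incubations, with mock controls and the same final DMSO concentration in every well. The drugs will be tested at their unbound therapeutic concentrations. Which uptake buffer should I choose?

Solvent effects come to mind first, but DMSO is matched throughout.

Urate is sparingly soluble and SVCT1 has low affinity for it, so am I dismissing an unusual buffer just because it sounds harmful? That would be costly in a saturation experiment, where pH 10 permits millimolar urate and, unexpectedly, leaves brief SVCT1 uptake about unchanged.

But avoiding alkali costs something only if I need more substrate than will dissolve. My 10 µM dissolves easily at neutrality, and I'm asking about inhibition under physiological conditions, so the drugs and transporter should be in their physiological charge states. I'll use ordinary Krebs–Ringer buffer at pH 7.4, subtract mock uptake, and express each result relative to vehicle.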